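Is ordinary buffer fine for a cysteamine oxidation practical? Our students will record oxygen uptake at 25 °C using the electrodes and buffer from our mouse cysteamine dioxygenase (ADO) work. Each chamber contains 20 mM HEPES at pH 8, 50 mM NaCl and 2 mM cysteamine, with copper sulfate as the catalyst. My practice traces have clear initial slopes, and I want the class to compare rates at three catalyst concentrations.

These traces arise as copper catalyzes thiol oxidation, mainly to the disulfide, consuming dissolved oxygen. Plain buffer would cost you activity if ferrous mouse ADO were doing the work. That enzyme handles dilute cysteamine about seven times faster in 55% glycerol, apparently through more productive binding at its iron. Your catalyst is a copper salt, so there is no ADO site for glycerol to influence. Keep your buffer, saturate it with air, use fresh cysteamine, and have the class compare initial slopes after subtracting a copper-free blank.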